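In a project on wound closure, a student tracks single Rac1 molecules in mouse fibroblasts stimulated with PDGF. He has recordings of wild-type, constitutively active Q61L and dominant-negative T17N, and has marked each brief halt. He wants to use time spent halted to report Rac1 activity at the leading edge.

Question 1. Must T17N halt least?

No, because it holds exchange factors, and any slow partner can cause halts. Similarly, KRAS S17N can exceed active KRAS, probably because EGF-recruited SOS1 is trapped about twice as much as BRAF.

Question 2. What should he do?

He should track Rac1's activators and effectors after PDGF, sum each state's occupancy times its trapped fraction, and use starved wild-type as baseline.

Question 3. Is the reversal guaranteed?

No, even KRAS results differ among labs. He should check GTP loading and deplete the suspected activator.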